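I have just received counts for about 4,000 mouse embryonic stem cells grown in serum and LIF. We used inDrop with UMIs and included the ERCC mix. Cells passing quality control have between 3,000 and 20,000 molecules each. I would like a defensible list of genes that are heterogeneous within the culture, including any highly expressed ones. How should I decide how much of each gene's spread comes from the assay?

The biggest decision is to leave the ERCCs out and derive the assay noise from counting statistics. Without biological differences, endogenous genes in droplets behave almost exactly as Poisson counts, given each droplet's total. Spike-ins can be substantially more erratic, so they provide no reliable noise floor.

I would also avoid fitting variance = μ + φμ² to your mouse genes, where μ is the mean count. Unequal totals N contribute var(N)/mean(N)² to φ by themselves, and stem cell heterogeneity adds more. Your highly expressed genes would pay most: at 50 UMIs per cell, a needless φ of 0.1 raises the baseline sixfold.

Here is what I would run.

1. Strip out the spike-ins before calculating the total N_i for each of your n cells.
2. Express every gene count k_i as X_i = k_i/N_i, and keep it on the linear scale.
3. Pool across cells to get M = Σk_i/ΣN_i.
4. Work out V = ΣN_i(X_i − M)²/(n − 1).
5. Adopt V = M as the null, with no dispersion or zero-inflation term, and order genes by V/M.
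6. Generate many matrices from Poisson(N_i × M). Use their ratios to obtain empirical p-values, then apply a false discovery correction.
7. See whether abundant hits also clear approximately 1 + 0.01μ, which allows for a little residual noise. Many genes may pass, so report the ratios too.

On a log–log plot of V against M, expect low-expression genes to hug the diagonal and stronger genes to lift away. Do not adjust the line to follow them or the ERCCs.

This rests on a small set of controls, and other groups' results are mixed. Test it by encapsulating extracted RNA from your culture, which should stay near the diagonal, perhaps with slight excess for genes above roughly 0.1% of counts. Confirm key hits independently, as that test misses cell-to-cell differences in lysis.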